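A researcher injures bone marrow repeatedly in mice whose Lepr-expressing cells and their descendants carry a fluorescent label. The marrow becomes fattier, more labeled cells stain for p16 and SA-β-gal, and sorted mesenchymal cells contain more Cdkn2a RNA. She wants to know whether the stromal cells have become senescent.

1. Which cells probably carry the staining?

Adipocytes are the likely source. They arise from injured stroma, keep its label, and have thin rims resembling stromal cells.

2. Why can't the RNA result decide?

Sorting collects a mixture and loses most mature adipocytes, so it samples different cells from the sections.

3. What should she measure?

She should co-stain with perilipin and LepR, assign nuclei using z-stacks, and count total and positive cells of each type per mouse. Claiming stromal senescence requires at least a higher positive fraction in perilipin-negative, LepR-positive cells than in controls.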